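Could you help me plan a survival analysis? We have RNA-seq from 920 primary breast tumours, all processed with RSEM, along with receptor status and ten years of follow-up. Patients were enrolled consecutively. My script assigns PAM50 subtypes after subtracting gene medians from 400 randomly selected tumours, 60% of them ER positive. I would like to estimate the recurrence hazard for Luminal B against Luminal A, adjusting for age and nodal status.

Stabilise the labels before fitting the model. Many tumours correlate almost equally with two centroids, so another draw of 400 could change about one call in twenty, moving patients between your comparison groups.

1. Treat your current calls as preliminary.
2. Using all 920 tumours, calculate each gene's mean log2 expression within each subtype.
3. Set reference(g) = [mean(g,1) + … + mean(g,K)] / K for gene g and K subtypes. Leave Normal-like out if it is scarce or missing in some runs.
4. Subtract this from the original log2 values and assign each tumour to the centroid with the highest Spearman correlation.

The random draw now acts only through the preliminary labels, and equal weighting stops common subtypes from dominating. Repeat from about ten starting subsets and measure pairwise agreement, expecting roughly 1% of calls to differ.

Then fit your Cox model with age and nodal status. As a sensitivity analysis, refit without tumours that still switch or are nearly tied. The gain is reproducible groups, as evidence of better prognostic performance is limited and retrospective.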